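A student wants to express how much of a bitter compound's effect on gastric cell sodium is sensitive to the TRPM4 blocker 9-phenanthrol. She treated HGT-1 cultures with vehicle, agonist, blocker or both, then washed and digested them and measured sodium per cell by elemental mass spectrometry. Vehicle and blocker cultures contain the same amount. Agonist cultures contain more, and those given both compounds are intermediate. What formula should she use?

Each reading is resting sodium, B, plus whatever treatment adds. Agonist gives B + A. Blocker gives B + D, where D is its own effect. If effects add, the combination gives B + D + (1 − f)A, where f is the fraction inhibited.

With the sodium dye SBFI, D can mislead enough to require knockdown, because 9-phenanthrol overlaps the dye's spectrum and 500 μM TPPO raises the HGT-1 signal unaided. Here no fluorescence is measured and blocker matches vehicle, so D is zero. The ordinary formula therefore holds: f = 1 − (combination − vehicle)/(agonist − vehicle).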